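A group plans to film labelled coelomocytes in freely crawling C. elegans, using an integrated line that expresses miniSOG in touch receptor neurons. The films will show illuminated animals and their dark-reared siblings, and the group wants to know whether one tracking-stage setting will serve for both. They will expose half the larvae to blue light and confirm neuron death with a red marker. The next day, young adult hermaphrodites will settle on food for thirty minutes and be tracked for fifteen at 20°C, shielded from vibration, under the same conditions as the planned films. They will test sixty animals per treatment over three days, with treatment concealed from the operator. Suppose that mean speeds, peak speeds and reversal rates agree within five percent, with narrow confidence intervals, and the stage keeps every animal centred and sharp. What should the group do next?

Losing the touch receptor neurons could plausibly change how a worm moves, since they influence spontaneous activity as well as escape from gentle touch. Blue light and the reactive oxygen generated by miniSOG could also harm neighbouring tissue. These are good reasons to have compared the groups, but the comparison includes any such effects at the age when filming will occur. The red marker confirms neuron death, so the agreement cannot readily be blamed on failed ablation.

The dark-reared siblings still carry miniSOG, and any blue light used to excite the coelomocyte label could activate it during recording. Short-wavelength light can itself make worms accelerate or reverse. This would matter if the test used gentler illumination than the films. However, the conditions are the same, so any resulting change in movement over those fifteen minutes is already part of what the stage has been shown to handle. Likewise, a tap might make intact animals reverse while ablated ones carried on, but both the test and the films are shielded from vibration. Thirty minutes on food allows the disturbance of transfer to subside.

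Similar average speeds could conceal brief bursts that carry an animal out of view. Here peak speeds and reversal rates also agree within five percent, and the narrow confidence intervals show that this is measured similarity rather than a lack of statistical power. Sixty animals per treatment over three days make a lucky sample unlikely, and concealment limits the operator's influence. Most directly, every animal stayed centred and sharp, which is the performance the films require.

These results do not show that the neurons are irrelevant to locomotion in other circumstances, but the group needs no such claim. For this practical question the evidence is strong, and further controls or separate tuning would cost time with little prospect of changing the choice. The group should use the one tested setting for both treatments and go ahead with filming.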